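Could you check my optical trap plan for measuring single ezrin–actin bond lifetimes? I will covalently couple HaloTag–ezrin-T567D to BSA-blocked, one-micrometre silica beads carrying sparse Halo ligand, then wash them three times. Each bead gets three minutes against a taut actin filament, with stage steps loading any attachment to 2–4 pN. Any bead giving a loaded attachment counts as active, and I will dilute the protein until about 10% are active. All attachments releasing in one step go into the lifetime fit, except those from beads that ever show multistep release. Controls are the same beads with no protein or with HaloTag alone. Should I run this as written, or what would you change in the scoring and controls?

With 10% of beads active, Poisson loading puts two or more accessible molecules on only about 5% of the active ones. Ezrin oligomers would escape that arithmetic, but discarding every bead that ever releases in steps should remove most of them. I see little reason to dilute further. Sticking through silica, BSA or HaloTag is also covered, since the two controls reproduce those surfaces.

What else distinguishes an ezrin bead from a control bead? It has been incubated with an actin-binding protein, and some of that protein may have adsorbed without reacting with the sparse ligand. Three washes remove free protein, but they don't test whether what remains can bear a load. A loosely held ezrin could bind actin and then peel off the bead. I would see one clean step and record an anchor lifetime as a bond lifetime, biasing the fit short. Both controls would stay silent because neither has an actin-binding site to pull on.

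Can the records separate those two failures? A covalent anchor should easily survive 2–4 pN, leaving its ezrin available to bind again, whereas a molecule pulled off the bead is gone. Repeated attachment is therefore evidence that the actin interface is what broke. Yet the plan calls a bead active after one event, and such a bead has almost no opportunity to fail the multistep test. These beads could also fill much of the 10% quota.

Requiring rebinding will cost some real events, especially if binding is infrequent. I can keep that from selecting against long lifetimes by counting only unbound time towards the three minutes.

I would change the scoring before running. Fit a single-step event only if that bead subsequently binds again, allowing three minutes of unbound search time, and report one-event beads separately. Keep the dilution, multistep exclusion and both controls. Ezrin pulling off the bead is an unproven risk, but I am confident the present controls would miss it.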